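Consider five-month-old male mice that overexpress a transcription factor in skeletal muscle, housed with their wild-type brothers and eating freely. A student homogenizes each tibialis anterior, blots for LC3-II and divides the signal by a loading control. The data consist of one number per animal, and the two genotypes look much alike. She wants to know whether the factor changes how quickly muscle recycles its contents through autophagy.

The usual approach compares band intensities directly, which confuses an amount with a rate. In a simple model, LC3-II forms at rate F and disappears at rate kL, so its level settles at L = F/k. Doubling both F and k doubles turnover and leaves the band unchanged.

Now block a fraction b of clearance for time t. Initially, LC3-II gains roughly bFt. Given comparable blockade across genotypes, it follows that:

Flux index = mean LC3-II with blocker − mean LC3-II with vehicle.

Obtain these terms by giving intraperitoneal colchicine (0.4 mg/kg) or vehicle at 0 and 24 hours, harvesting at 48, and blotting the genotypes together. The genotype-by-colchicine interaction tests whether their indices differ.

Crucially, if the gain is lost in noise, basal flux remains unresolved. Fed mice usually show a gain, although not in every laboratory, so verify it first in your fed wild types.

Increasing b with extra drug is unsafe, because 0.6 mg/kg can be lethal. If verification fails, or induction is your interest, increase F by adding groups fasted during treatment, with approval, close monitoring and the briefest effective fast. Their index describes induced flux only.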